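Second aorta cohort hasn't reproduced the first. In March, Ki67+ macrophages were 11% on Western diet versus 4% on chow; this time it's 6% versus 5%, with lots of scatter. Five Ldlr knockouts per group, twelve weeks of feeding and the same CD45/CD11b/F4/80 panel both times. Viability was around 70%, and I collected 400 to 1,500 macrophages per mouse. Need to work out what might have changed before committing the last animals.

My best bet is that the second prep lost plaque macrophages. Chow barely moved while Western diet fell, and foam cells are fragile, so a poor digest leaves mostly adventitial cells. Viability of 70% and low yields fit that. Compare enzyme lot, digestion time and macrophage yield with March, and see whether the high side scatter, CD11c+ population shrank.

Next, the mice may have had less disease. Check sex, starting age, diet lot, weight gain and plasma cholesterol, plus root lesion size if hearts were saved. Smaller lesions point to the mice or diet, while similar lesions point to the prep or staining. Regate both cohorts together, blinded, and check that the fixation kit and Ki67 lot matched.

Sampling adds scatter too. At 400 macrophages, 5% is only 20 cells, giving roughly 3 to 7% from counting alone. That wouldn't erase a true 11%, but with five mice per group, March may have overestimated the effect.

Hold the last animals until a practice digest gives over 80% viability and ideally 2,000 macrophages. Then process both diets interleaved, acquire the whole sample, and include a Ki67 FMO and marrow as a positive control. Give EdU two hours before harvest and fix the roots. CD68 with Ki67 or EdU on sections bypasses digestion, and any saved roots could settle this now.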